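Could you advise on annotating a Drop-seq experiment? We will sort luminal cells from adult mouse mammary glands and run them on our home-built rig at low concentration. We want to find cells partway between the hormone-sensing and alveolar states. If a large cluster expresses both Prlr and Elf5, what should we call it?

Treat it initially as suspected doublets, two cells sharing a barcode. On 10x Chromium, some such mouse mammary clusters carry doublet signatures despite sorting, far exceeding loading predictions. Carryover to Drop-seq isn't established, so screen each sample.

Check for high counts, no private markers (including proliferation genes) and concentrated DoubletFinder calls. Then average the parents' mean normalized profiles and correlate that with the cluster's mean, taking 0.99 as a working threshold and comparing each parent alone. Remove it as putative doublets when all four signs agree, and otherwise keep it.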